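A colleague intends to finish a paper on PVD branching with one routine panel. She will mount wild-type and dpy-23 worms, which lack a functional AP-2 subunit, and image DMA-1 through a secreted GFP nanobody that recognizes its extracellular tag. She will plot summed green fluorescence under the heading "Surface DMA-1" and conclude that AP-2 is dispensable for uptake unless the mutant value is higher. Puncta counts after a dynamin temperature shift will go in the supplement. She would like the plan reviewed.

The signal arises when nanobody meets exposed DMA-1, and it can travel with the receptor into endosomes. The sum thus covers both present and former surface receptor. AP-2 loss is known to reduce it in PVD, so her rule would dismiss AP-2 even if uptake were impaired. Depletion of a large internal pool is the leading explanation, with reduced expression, surface delivery or nanobody supply still in contention.

She should use endogenous DMA-1 with an added cytoplasmic red tag, a RAB-7 marker in another color, and a control without the extracellular tag. Under identical imaging, she should quantify punctate and diffuse green separately. A specific loss from endosomes would support impaired uptake, as long as red signal, cell-body retention and nanobody secretion are comparable.

The supplement needs heated wild-type controls and separate axonal and dendritic counts. A fall in puncta would favor endocytic origin, but an unchanged count would not disprove it.

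She should retitle the panel "Nanobody-labeled DMA-1" and use a surface-restricted measurement, such as acid-quenchable extracellular pHluorin, for any claim about current surface levels.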